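A hasty reader, seeing that a yeast replication complex unable to split ATP also grips DNA poorly, might decide that splitting ATP powers the grip. Yet the normal complex binds well with an ATP substitute that it splits only slowly. The mutation has damaged binding too.

Immunologists face something similar when they deplete the trafficking protein Sec22b. They intend to close one route to antigen presentation, but compartments serving another can disappear, possibly through misrouting. In each case, collateral damage can swell the apparent importance of the chosen target.

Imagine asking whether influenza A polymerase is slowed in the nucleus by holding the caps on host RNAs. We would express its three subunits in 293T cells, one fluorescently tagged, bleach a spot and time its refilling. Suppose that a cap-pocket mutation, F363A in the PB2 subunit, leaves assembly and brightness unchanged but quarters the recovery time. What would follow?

Cap binding is the chosen target here, as ATP splitting was in yeast. The counterpart of the damaged grip, or the missing compartments, is contact with the host's RNA polymerase II. F363A loses most of that association, which probably accounts for some of its speed. Calling caps the brake would therefore outrun the evidence.

The yeast problem can be sidestepped with a chemical substitute, but here transcription inhibitors give only supporting evidence, so the mutant itself needs vetting. Purify the complexes through their tagged PB1 subunit and require normal amounts of associated RNA polymerase II. Another mutant, F404A, meets that standard and moves at the wild-type rate. Laboratories disagree, however, about whether it is actually defective. Before taking its normal movement to mean that caps hardly matter, verify that your own construct has lost both cap binding and cap-dependent transcription.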